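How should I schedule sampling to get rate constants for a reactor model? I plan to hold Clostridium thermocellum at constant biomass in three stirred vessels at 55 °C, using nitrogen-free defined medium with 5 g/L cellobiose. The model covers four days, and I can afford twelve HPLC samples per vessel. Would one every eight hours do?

Before booking those samples, consider that you are disturbing the cells' nutrition to create the condition you want to study. Whatever the deficiency does will then be charged to that condition. Mouse pups separated from their mothers and weaned early look stressed on recovery gel but nearly normal on moist chow, so the apparent separation effect may be malnutrition.

Your equivalent of the gel is nitrogen-free medium. In it, fermentation fades after roughly 24 hours and leaves half the cellobiose, possibly because certain glycolytic enzymes need ammonium. Most of your samples would describe stalling cultures, and the model would underrate non-growing cells.

Restore urea and arrest growth through sulfur: leave out sodium sulfate and lower cysteine tenfold, to 0.01 g/L. Allow for about one doubling, and start your twelve samples when optical density levels off. Space the early ones closely and fit each interval separately, because rates drop fast at 55 °C. Measure glucose too, and subtract half its released moles from the moles of cellobiose consumed before calculating rates or yields.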